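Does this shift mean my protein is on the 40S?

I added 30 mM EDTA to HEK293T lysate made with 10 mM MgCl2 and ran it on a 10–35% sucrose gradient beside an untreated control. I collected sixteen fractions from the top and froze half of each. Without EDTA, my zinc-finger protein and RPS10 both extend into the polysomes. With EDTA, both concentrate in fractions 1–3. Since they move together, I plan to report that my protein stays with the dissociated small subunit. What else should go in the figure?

Add the rRNA profiles before making that claim, because fractions 1–3 probably are not your small-subunit peak. In human lysate, 30 mM EDTA appears to pull essentially all RPS10 (eS10) off the subunit as magnesium loss relaxes the rRNA. RPS10 stays near the top while the particle containing 18S travels further. Any soluble protein could overlap with it there.

Your frozen halves will let you sort this out.

1. Recover RNA and protein from all sixteen fractions of both gradients, including the zone where you layered the sample.
2. Locate the subunits from 18S and 28S rRNA and the absorbance traces. This is the step that matters most. Do it independently for each gradient, because EDTA-treated subunits are less compact and sediment more slowly.
3. Make sure that treatment eliminated the 80S and polysome peaks and that the rRNA is still intact.
4. Blot the complete series next to input. Full-length RPS10 in fractions without 18S points to release rather than degradation.
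5. Replace RPS10 in the treated panel only with a protein that you have shown to follow 18S in this buffer. Check large-subunit markers too, since RPLP0 (uL10) partly comes off and RPL5 can leave with the 5S RNP. RPS10 remains fine for the untreated panel.
6. Calculate each fraction's corrected signal as band intensity divided by the proportion loaded. Then use release = corrected signal in light fractions lacking the matching rRNA / corrected signal in all fractions.

If your protein lies away from 18S, you cannot say that it stays on the subunit after EDTA. You also cannot rule out binding before treatment, since RPS10 itself ends up in the same place.

The evidence for RPS10 loss is qualitative and comes from a single cell line and dose. It does not tell you whether released RPS10 has partners or which other proteins stay attached, so rely on your own RNA and protein overlay.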